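A biochemist would ordinarily assume that one buffer makes a binding comparison fair. However, standard calcium buffer overstates how badly carboxylated mannan, a modified yeast polysaccharide, binds human mannan-binding lectin. More calcium narrows the gap with native mannan, possibly by changing the modified polymer's shape or screening its charge.

Preserving proteins in silica has a comparable bias. Tris buffer serves basic proteins, but acidic ones may escape capture, probably through weak attraction to silica. Some do well in glycine instead. Each test partly measures how well its conditions fit the candidate.

**Worked case**

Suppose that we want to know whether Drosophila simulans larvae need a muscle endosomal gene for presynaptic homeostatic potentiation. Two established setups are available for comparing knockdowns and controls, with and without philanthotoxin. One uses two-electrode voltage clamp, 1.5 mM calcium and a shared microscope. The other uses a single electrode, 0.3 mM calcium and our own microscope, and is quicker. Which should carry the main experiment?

Either choice imposes one medium on genotypes whose requirements may differ. The knockdown resembles the modified mannan or acidic protein, and scarce calcium may understate its ability, inflating the gene's importance. Unlike silica capture, however, the goal is not maximum yield. The deciding condition should approximate the animal's.

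In D. melanogaster, potentiation can be entirely missing at 0.3–0.5 mM yet present at the assumed physiological 1.5 mM, even with muscle-restricted knockdown and normal baseline release. The cause is unknown, and in D. simulans this remains a suspicion.

Choose the first setup, and check the suspicion by adding 0.3 mM groups at identical magnesium. Before making any claim about induction, incubate with toxin at 0.3 mM, raise calcium to 1.5 mM and record immediately. If a low-calcium failure becomes full compensation, describe the knockdown as making expression sensitive to calcium.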